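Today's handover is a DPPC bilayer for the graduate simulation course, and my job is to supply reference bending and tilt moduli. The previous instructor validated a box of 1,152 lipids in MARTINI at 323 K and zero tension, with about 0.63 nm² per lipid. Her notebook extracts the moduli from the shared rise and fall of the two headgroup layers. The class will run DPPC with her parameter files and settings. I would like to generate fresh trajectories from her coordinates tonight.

Is there any reason to rebuild? I would have one if the box were moving to another force field or composition. The wavevector qd at which leaflets stop undulating together would then need a new estimate, and a lower value could leave too few points to fit. But the class is using the very model and lipid for which this box was validated. MARTINI's qd of about 1.1 nm⁻¹ still applies.

The arithmetic agrees. The side is √(1,152 × 0.63/2), or about 19 nm, so the lowest wavevector magnitudes are 0.33, 0.47, 0.66, 0.74 and 0.93 nm⁻¹. All five lie under the cutoff of 0.9qd, or 0.99 nm⁻¹, and I need only four.

I'll keep her box and launch tonight. Afterward I'll run the normal fit of the leaflet cross-spectrum, L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting both moduli and qd vary. Error bars will come from comparing equivalent wavevectors and shifting the cutoff. The answer sheet will label the moduli as MARTINI values.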